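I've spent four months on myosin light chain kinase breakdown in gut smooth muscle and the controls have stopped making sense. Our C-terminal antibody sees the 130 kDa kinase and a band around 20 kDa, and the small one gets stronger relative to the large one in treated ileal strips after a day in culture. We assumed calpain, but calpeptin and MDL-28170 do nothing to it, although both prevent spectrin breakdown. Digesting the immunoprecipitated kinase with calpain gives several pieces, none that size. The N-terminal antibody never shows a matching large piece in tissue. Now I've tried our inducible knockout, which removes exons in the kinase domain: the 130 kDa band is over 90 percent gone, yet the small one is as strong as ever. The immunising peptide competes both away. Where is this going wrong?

Your small band is almost certainly telokin, a separate product of the same gene, so there is probably no cleavage to find. Abundant in gut smooth muscle, it is identical to the kinase's C-terminus and runs near 20 kDa. Its own promoter lies downstream of the kinase domain exons, so your knockout spares it. That also explains the peptide competition and calpain results.

Confirm by RT-qPCR from telokin's unique 5′ sequence in knockout and control ileum, or by 5′ RACE if that is ambiguous.

Then requantify your existing blots, measuring each band separately against total protein. The ratio could reflect more telokin, less kinase or both. Compare fresh, vehicle-cultured and treated strips for both proteins and transcripts, since culture alone alters smooth muscle gene expression. Your four months may already contain a useful result about differential regulation.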